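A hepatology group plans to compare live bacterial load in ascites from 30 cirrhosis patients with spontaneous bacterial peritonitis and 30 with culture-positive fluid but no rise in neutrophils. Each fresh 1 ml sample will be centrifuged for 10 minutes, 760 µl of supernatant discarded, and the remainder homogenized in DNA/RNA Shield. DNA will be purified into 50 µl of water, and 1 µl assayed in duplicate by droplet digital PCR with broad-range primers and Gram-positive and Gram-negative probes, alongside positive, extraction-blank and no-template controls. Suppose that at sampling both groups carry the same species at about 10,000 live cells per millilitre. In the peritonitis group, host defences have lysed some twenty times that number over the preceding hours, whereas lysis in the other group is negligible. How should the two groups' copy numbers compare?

Equal live loads should give equal copy numbers only if the DNA comes from live cells alone, so I need to follow the lysed material. Spinning pellets intact bacteria but leaves free DNA spread through the liquid. Discarding 760 µl keeps 240 µl, and hence about 24% of that DNA, which Shield preserves and the purification recovers. PCR cannot tell its origin, and the blanks will not reveal it.

Is that enough to matter? Both groups contribute 10,000 live cells, but peritonitis adds up to 24% of 200,000, or 48,000 genome equivalents. That makes 58,000 against 10,000. Nucleases and peritoneal clearance will remove some, but about 80% would have to vanish just to bring the difference down to twofold. I would not count on that within hours, since short 16S targets survive considerable fragmentation. DNA held in debris or neutrophils would also pellet, raising the carryover.

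I therefore expect the peritonitis group to read severalfold higher, roughly sixfold if the released DNA persists, despite identical live loads. To compare live bacteria, I would wash the pellet and treat it with nuclease or propidium monoazide before adding Shield, validate this with live and lysed spikes, and run quantitative culture alongside.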